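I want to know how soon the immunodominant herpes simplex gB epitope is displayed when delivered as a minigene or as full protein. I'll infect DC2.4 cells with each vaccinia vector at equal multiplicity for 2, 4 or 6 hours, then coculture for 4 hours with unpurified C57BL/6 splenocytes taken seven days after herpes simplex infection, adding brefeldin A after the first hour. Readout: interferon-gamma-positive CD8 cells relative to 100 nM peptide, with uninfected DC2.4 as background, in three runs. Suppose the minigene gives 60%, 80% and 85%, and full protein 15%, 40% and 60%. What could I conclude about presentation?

Your signal starts with vaccinia expressing the insert. The minigene supplies an almost ready-made peptide, whereas full gB largely enters the secretory pathway, and only the fraction that is degraded and trimmed correctly reaches H-2Kb. Assuming matched promoters, that difference is part of what you want to measure.

Vaccinia's own peptides reach the surface too, and uninfected DC2.4 wouldn't reveal T cells cross-reacting with them. However, the viruses are unrelated, and the acute herpes response in C57BL/6 mice is dominated by this gB epitope. Cross-reactivity would have to approach the size of that response to explain your results. It should also be similar for both vectors, so it can hardly create a 45-point gap. An insert-free vector would be useful mainly for confirming the weak 15% signal.

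Next, the infected cells keep making and exporting complexes during coculture until brefeldin A blocks their delivery. Your samples therefore reflect up to roughly 3, 5 and 7 hours of presentation. That matters for absolute timing, but both constructs get the same extra hour.

Finally, surface complexes become a count of responding T cells. Once a cell is triggered, additional complexes add nothing to that count, so the readout saturates. The minigene's 80% and 85% may conceal a continuing rise in display, and 60% versus 15% doesn't mean four times as much peptide.

You could conclude that both forms are presented, and that the minigene reaches stimulatory levels sooner. It gives substantial presentation by the first sample, about three hours after infection including the unblocked hour, while full protein takes roughly four hours longer to reach the same response. This fits the minigene bypassing processing, although more efficient synthesis could contribute. To locate the onset itself, sample earlier and add brefeldin A at the start of coculture.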